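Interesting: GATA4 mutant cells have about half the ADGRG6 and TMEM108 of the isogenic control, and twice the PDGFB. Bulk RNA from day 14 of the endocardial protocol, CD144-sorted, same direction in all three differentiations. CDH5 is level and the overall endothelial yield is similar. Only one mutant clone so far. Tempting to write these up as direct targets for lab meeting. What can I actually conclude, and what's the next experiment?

You can conclude that this clone reproducibly differs from its control in three genes, without an obvious loss of endothelial differentiation. I'd present them as candidate GATA4-dependent genes. Three differentiations of one clone can't exclude a clonal artefact, and expression alone can't show direct regulation. CD144 also captures both endocardial (ADGRG6, TMEM108) and vascular (PDGFB) endothelium, so a smaller endocardial fraction could give this pattern with CDH5 unchanged.

Next, I'd sort each genotype's CD144+ cells into LEPR+ CLDN5− (endocardial-enriched) and CLDN5+ (vascular) fractions, and measure the three genes by qPCR. Pilot this gate on your line, using antibodies against extracellular epitopes. Shifted proportions with matching expression within fractions would point to composition. Include two more independent mutant clones, with three differentiations each alongside controls. Correcting the mutation is a good alternative. If it is a loss-of-function allele, a quicker test is to knock down GATA4 in sorted control cells with two separate siRNAs and harvest at 48 to 72 hours.

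Before lab meeting, check NFATC1, NPR3, NRG1 and LEPR in your existing RNA. If they also fall, especially with CLDN5 rising, suspect a broader identity shift. Single-cell RNA sequencing or RNA FISH can also distinguish fewer endocardial cells from altered expression per cell.

If the effect holds within the endocardial fraction, do GATA4 CUT&RUN in sorted day 14 control cells, with an IgG control. Nearby binding plus a response within hours of GATA4 degradation would support direct regulation, and editing the bound motif is the strongest test. Published cardiac GATA4 ChIP-seq tracks can help you shortlist sites now.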